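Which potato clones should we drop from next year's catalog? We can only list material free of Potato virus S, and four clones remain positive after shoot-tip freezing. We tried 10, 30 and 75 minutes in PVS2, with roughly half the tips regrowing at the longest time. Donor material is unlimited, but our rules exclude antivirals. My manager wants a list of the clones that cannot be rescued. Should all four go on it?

Listing them now could discard clones you can still clean. With half the tips regrowing, you are probably still preserving infected cells. For virus S, keep increasing PVS2 time until just 3–5% of frozen tips produce shoots. Very short and moderately prolonged treatments both sacrifice regrowth with little prospect of a cure, and long treatment needs the freezing step to work.

For each clone, try 120, 135 and 150 minutes at 22°C before liquid nitrogen. Pick the time by organized shoots, ignoring tips that simply stay alive.

Then freeze enough that failure means something. If y is regrowth times the clean fraction, ln(0.05)/ln(1−y) tips give a 95% chance of at least one success. Assuming one clean plant per 60 tips, that is around 180 per clone, plus a generous margin. Run RT-qPCR after three months and repeat it on negatives after another three in the greenhouse.

This approach has not been widely verified, so mark all four as pending and make the catalog decision from your own retests.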